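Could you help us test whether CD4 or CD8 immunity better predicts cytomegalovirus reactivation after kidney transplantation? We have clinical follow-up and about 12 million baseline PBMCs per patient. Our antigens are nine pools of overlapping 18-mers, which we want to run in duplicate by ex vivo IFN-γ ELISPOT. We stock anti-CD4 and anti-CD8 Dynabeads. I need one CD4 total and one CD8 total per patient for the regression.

Your predictors depend on how you separate and stimulate the cells. Halving each sample and depleting one subset from each half gives only 12 wells per assay. A single anti-CD8 separation gives 24, because CD8 cells respond while still on the beads, without added antigen-presenting cells. Expect about as many spots as from CD4-depleted PBMCs.

1. Suspend the 12 million PBMCs in 2 ml of PBS with 2% serum.
2. Add five to ten washed anti-CD8 beads per expected CD8 cell, and rock for 20 minutes at 4°C.
3. Apply the magnet, collect the unbound cells, clear them on the magnet again, and pellet them for the CD4 assay.
4. Wash the bound cells twice and keep them, with their beads, for the CD8 assay.
5. Resuspend each fraction in 2.4 ml of culture medium and plate 100 µl per well. This leaves six control wells per fraction.
6. Add each peptide to a final 3.3 µg/ml in CD8 wells and 0.33 µg/ml in CD4 wells.
7. Incubate for 24 hours. Average the duplicates, subtract background, and sum the pools. Enter both totals in your regression as spots per 500,000 starting PBMCs.

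Do not select with the anti-CD4 beads or use a common dose. Bead selection and the high dose may each cut CD4 counts roughly threefold, while the low dose can erase CD8 responses. Either subset could then look like a poor predictor for technical reasons.

The CD4 loss estimates rest on little evidence, so first titrate both fractions in a few responders with matched DMSO. Also compare bound CD8 cells with CD4-depleted PBMCs from equal starting numbers, and confirm over 95% CD8 depletion by flow cytometry. Include a common viral CD8 epitope pool, although some patients will not recognize it. Treat borderline CD8 results cautiously, since sensitivity near the detection limit is uncertain.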